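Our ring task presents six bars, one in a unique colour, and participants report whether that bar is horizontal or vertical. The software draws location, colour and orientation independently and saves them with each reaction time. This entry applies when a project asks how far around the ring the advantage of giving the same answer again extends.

1. Code eight preceding trials before exclusions, so that lags stay aligned. Score answer matches, R_k, and colour matches as +0.5 and mismatches as −0.5. Note target separation, d_k, and what previously occupied the current location.

2. Fit all lags in one mixed regression containing answer match, previous occupant, their interaction and colour match. This matters most, because an advantage that looks entirely local one trial back can appear elsewhere from older trials.

3. Test the other-location advantage at lag one, across a prespecified older window, and between the two. Call it strictly local only if both estimates rule out a meaningful advantage. Delayed spread has limited support, so measure it yourself.

4. Swap the answer terms for Σ R_k × λ^(k−1) × g(d_k), with λ between zero and one. Fit flat, same-location-only and exp(−d/σ) versions of g by maximum likelihood per participant, and compare AIC. Testing only the extremes would miss partial spread.

5. Overlay predicted and observed lag profiles for held-out blocks, since even the winner may mistime the spread.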